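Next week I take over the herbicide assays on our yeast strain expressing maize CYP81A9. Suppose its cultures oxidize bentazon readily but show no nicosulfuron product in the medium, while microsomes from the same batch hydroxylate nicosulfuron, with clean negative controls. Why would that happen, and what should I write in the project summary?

Writing "inactive on nicosulfuron" would dismiss a working enzyme. Cultures can miss this activity, and bentazon turnover doesn't validate their blank. I don't know the cause: poor uptake, breakdown in the medium and product retention are all possible. Microsomes can miss activity too, as with clodinafop and some wheat P450s, so on unvalidated substrates I'll follow microsomal negatives with 24-hour feeding and an empty-vector control, even with expression confirmed. Here, I'll report the enzyme as active and keep testing nicosulfuron in microsomes with NADPH, using CYP81A9 as my positive control.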